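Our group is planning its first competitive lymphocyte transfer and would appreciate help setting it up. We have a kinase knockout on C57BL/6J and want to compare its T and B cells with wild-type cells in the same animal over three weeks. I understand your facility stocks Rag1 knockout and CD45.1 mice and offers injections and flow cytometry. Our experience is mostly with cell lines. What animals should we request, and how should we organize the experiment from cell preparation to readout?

Request Rag1 knockout recipients on B6 and CD45.1 wild-type donors, to compete against your CD45.2 knockout. I'd start with eleven recipients, four CD45.1 donors, and two or three each of your knockouts and their wild-type littermates, all sex-matched and 8 to 12 weeks old.

1. Confirm animal protocol approval, book injections and cytometry, and practice the preparation on a spare spleen.
2. Assign five recipients to knockout plus CD45.1 cells and five to littermate plus CD45.1 cells, which controls for strain effects. Keep this control in every run, because in these hosts CD45.1 CD8 T cells can finish severalfold ahead of wild-type CD45.2 cells while CD4 and B cells stay even, mimicking a CD8-specific knockout defect. Leave one recipient uninjected for background.
3. Mash spleens through 70 µm strainers, lyse red cells and count. Keep cells cold and inject within a few hours.
4. Stain for CD4, CD8 and B cell frequencies, then mix splenocytes 1:1. If frequencies differ substantially, purify each lineage by negative selection and match them separately.
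5. Inject 10 million cells intravenously in 100 to 200 µL PBS. Stain the leftover mixture, because you need each subset's measured input ratio.
6. Weigh weekly, watch for diarrhea, and bleed at day 7 to confirm engraftment.
7. At day 21, count spleen and lymph node cells and stain for viability, CD45.1, CD45.2, CD3, CD4, CD8 and CD19. Gate T or B cells first, since host cells are also CD45.2.
8. Divide each subset's CD45.2:CD45.1 ratio by its input ratio, keeping CD4 and CD8 separate. Judge the knockout against the littermate group rather than against 1:1, and repeat with new donors.

This measures survival and expansion in an empty host. To study development, use mixed bone marrow chimeras and allow at least eight weeks.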